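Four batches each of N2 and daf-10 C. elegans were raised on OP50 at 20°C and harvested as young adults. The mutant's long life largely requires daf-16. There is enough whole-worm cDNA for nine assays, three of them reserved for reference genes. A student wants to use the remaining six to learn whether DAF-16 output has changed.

Write a gene's log2 change as d + u, where d requires DAF-16 and u does not. The instrument gives their sum as −ΔΔCt.

For sod-3 and mtl-1, that sum is large in daf-2 mutants but near zero in young daf-10 adults. Most of the signature these mutants share lies in repressed genes, where a two- to fivefold fall gives about −1 to −2.3. Therefore, spend four assays on dod-24, dod-17, C32H11.4 and ZK6.11. Use the other two for sod-3 and the tentative induced marker sodh-1, and average each class separately. Falling repressed targets are consistent with activation even when sod-3 is flat.

Next, isolate d. Comparing daf-16; daf-10 with the daf-16 null on identical food leaves only u. Subtracting this from the effect of daf-10 against N2 gives d, which is the interaction in a two-way ANOVA on ΔCt. Claim dependence only if repression shrinks and the interaction is significant. Repeat with a daf-12 null, because several of these genes need DAF-12 for repression.

These crosses are necessary because the transcripts' attribution to DAF-16 is still indirect.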